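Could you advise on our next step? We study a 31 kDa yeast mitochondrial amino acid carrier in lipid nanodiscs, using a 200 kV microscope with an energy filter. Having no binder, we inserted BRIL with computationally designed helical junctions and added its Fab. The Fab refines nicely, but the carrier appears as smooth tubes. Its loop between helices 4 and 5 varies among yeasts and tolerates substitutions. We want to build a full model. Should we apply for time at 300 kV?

Change the attachment first. Your BRIL junctions probably bend, which higher voltage cannot fix. Uncoupling protein 1 has a nanobody against that same loop. If the lengths are similar, transplant its loop and supporting residues into your unfused carrier, keeping helical register and adding no linkers. Adapt the nanobody's framework to bind NabFab, the universal anti-nanobody Fab, and add both with the elbow-stiffening nanobody. This can hold the carrier rigidly enough to resolve side chains. Success in your nanodiscs is unproven, so check transport and coelution, then look for sharper carrier helices in pilot data.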